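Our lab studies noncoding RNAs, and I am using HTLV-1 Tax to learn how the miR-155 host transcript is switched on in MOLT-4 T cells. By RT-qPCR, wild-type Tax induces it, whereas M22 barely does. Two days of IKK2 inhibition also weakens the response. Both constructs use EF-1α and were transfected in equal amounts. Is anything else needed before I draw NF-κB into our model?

You need to compare samples containing equal Tax protein. Without NF-κB activity, Tax can become unstable in T cells, even when EF-1α keeps its mRNA steady. Your mutant and drug share this problem, as would dominant-negative IκBα. Experience differs among labs, so check MOLT-4 directly.

Run a linear-range Tax blot and Tax qPCR on the same harvests as your target RNA. If protein is unchanged, proceed with your model.

If it falls, titrate wild-type plasmid downward without inhibitor, at constant total DNA, and plot target induction against measured Tax. For each mutant or drug sample, calculate (observed fold change − 1) / (expected fold change at that Tax level − 1). A result near one means Tax loss could suffice, while one well below one supports your NF-κB arrow. The calculation tells you nothing when expected induction is near baseline. Do not just divide by Tax abundance, since the curve may bend.

Finally, check whether brief inhibition lowers nascent target RNA before Tax declines. Meanwhile, state that reduced signaling, reduced Tax, or both could explain the result.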